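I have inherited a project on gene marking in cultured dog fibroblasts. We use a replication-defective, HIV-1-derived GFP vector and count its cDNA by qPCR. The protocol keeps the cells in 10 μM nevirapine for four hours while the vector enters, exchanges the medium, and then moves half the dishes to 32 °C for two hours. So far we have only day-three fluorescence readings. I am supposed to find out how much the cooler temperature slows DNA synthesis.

The comparison depends on synthesis being under way during those two hours. If both sets of dishes are still inhibited, I could wrongly conclude that temperature hardly matters. Green cells on day three show only that some particles eventually finished.

Although nevirapine binds reversibly, cDNA can remain suppressed well after the medium is replaced. My working prediction is little or no rise at first, particularly for late products. That expectation has a small evidence base in 293T cells, so I need a pilot in these fibroblasts at their normal temperature.

First, I will prepare dishes that never see drug, dishes that get the four-hour exposure, and dishes kept in drug throughout. All get identical medium exchanges. The third group tells me whether a small rise is merely leakage.

Next, I will assay early and late cDNA at the exchange, each hour for six hours, and a day later, to see whether missing product is delayed or lost.

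Then comes the deciding comparison. With every value divided by the same untreated reference, does the slope after exchange approach the untreated dishes' opening slope? Giving each curve its own maximum would make poor recovery look complete.

I will also vary the dose, exposure time and number of rinses. Rate goes roughly as 1/(1 + C/K), with K around 0.1 μM, so a leftover concentration C of only 0.1 μM costs half the activity. Better recovery with rinsing would point toward carryover. Worse recovery after longer exposure would point toward loss of competent particles.

Finally, any model I fit needs its errors after the exchange checked separately, since including decay may not prevent overprediction. I would try a delay or a nonrecovering fraction and validate it on an unfitted exposure schedule.

Unless the pilot shows a quick restart, I will redesign the temperature comparison without the drug hold.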